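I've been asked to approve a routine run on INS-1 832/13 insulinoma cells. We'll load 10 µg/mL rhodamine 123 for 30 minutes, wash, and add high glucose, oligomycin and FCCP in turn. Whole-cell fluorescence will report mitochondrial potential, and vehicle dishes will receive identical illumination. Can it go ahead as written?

Bleaching is the obvious worry, but the vehicle dishes will expose that. What they won't share is an inhibitor acting on the source of the light. Whenever a treatment reaches the reporting machinery, the reading can move for the wrong reason. I remember that blocking nuclear import with importazole can reduce the total amount of a tagged protein, possibly by hindering its expression, and so exaggerate the import defect.

Our reporting machinery is the mitochondria, whose quenched fluorescence is supposed to hold still. Oligomycin can lower it, and we'd record an extra hyperpolarization that wasn't there, even with a perfect FCCP response.

I'll approve it once the readout changes. We need images that resolve nuclei, and a maximum projection of the high-pass-filtered movie to prove that no mitochondrion enters our nuclear regions. We'll read potential from those regions, unfiltered and background-subtracted, and follow mitochondrial brightness separately. A drop that the nucleus doesn't share won't count as hyperpolarization.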